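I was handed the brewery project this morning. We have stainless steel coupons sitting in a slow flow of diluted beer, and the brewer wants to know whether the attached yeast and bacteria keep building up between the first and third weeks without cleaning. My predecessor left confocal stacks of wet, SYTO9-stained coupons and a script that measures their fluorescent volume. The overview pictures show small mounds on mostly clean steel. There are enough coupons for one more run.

Most people would run the script, plot volume by week, and trust the curve if the error bars were tight. I am tempted too, but the script only counts what glows. If the mounds stain just on the outside, it will miss more as they enlarge, and I could report no change while the population multiplied. All that clean steel is no reassurance, since the cells are crowded into the mounds. Tight error bars could just mean a shared error.

So I will start with XZ and YZ cuts through the biggest mounds from every date. The overview projections could be hiding dark middles.

Before the new run, I will try longer or stronger staining on three-week growth until the middles get no brighter, with sterile steel to show background. I also need the coupons cut into paired halves beforehand, so each gives me both images and a separate biomass measurement.

One half goes under the microscope, again with side views. The other gets about three minutes of sonication in filtered, dechlorinated water, then a scrape and rinse, all pooled. I will count total and intact cells by flow cytometry, using SYBR Green I without and with propidium iodide. For intracellular ATP, I will subtract the 0.1 µm filtrate reading from the total. Concentration times pooled volume, divided by sampled area, gives each amount per area.

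The script should return foreground voxels times voxel volume, divided by imaged area. For hollow mounds I will call that a minimum and also give the value after filling each slice's outlines. If the volume stalls while counts and ATP rise, the brewer gets the trend from counts and ATP.

I do not know that this community will stain poorly, and dark middles could also be cavities or lost light. I will have to test both remedies against my counts, remembering that clumps, sonication damage, and extracellular DNA can bias those too.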